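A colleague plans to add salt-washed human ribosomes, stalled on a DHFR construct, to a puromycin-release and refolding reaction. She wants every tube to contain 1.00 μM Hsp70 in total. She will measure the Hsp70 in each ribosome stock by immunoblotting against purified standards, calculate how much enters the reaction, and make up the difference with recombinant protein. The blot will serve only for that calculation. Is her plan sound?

A hasty correction for ribosomal background would understate the carry-over and lead her to add too much Hsp70. Her plan rightly makes no such correction.

Background matters when co-purification is offered as evidence of binding to the nascent chain. Human luciferase complexes washed in high salt, for instance, retain Hsp70 at a level independent of chain length, and it crosslinks to ribosomal protein eL24. A claim about binding to DHFR would therefore call for chain-free ribosomes, several chain lengths and contact mapping.

She needs only a total concentration, however. Every Hsp70 molecule in the aliquot enters the tube, whether it arrives on the chain, on the ribosome or free in solution.

The carry-over equals the Hsp70 concentration in the stock multiplied by the volume added and divided by the final reaction volume. If a stock contained 0.20 μM Hsp70 and made up a quarter of the reaction, it would supply 0.05 μM, leaving 0.95 μM to add. She should measure each stock within the blot's linear range and proceed as planned.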